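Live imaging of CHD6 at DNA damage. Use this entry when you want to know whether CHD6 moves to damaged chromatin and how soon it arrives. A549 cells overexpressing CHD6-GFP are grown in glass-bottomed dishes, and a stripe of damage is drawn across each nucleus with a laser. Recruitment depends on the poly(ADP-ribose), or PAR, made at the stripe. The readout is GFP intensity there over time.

Excess CHD6 lowers the PAR induced by peroxide, which can leave too little for a co-immunoprecipitation. Here the damage comes from a laser, after which overexpressing cells still make enough PAR to recruit CHD6. The standard imaging procedure is therefore suitable.

1. Keep the dish at 37 °C and choose healthy cells of similar, unsaturated brightness, so that their curves are comparable.
2. Take several frames before firing, because each nucleus needs its own baseline.
3. Draw the stripe with fixed laser settings, since the dose affects the response.
4. Image every few seconds for several minutes to catch the early rise.
5. Subtract background, divide the stripe signal by the whole-nucleus signal and normalize to the baseline. This corrects for expression level and for fading during imaging.
6. Treat GFP-only cells identically, to show that any accumulation belongs to CHD6 and not to its tag.

Read a rise above the GFP control as recruitment, and report the time to half-maximal accumulation directly from these curves.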